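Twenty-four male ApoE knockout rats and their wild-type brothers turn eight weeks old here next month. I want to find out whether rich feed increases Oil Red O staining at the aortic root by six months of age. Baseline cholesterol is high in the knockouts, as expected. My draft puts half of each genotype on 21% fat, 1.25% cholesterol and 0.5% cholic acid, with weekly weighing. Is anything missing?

The most important change is to replace that Paigen diet. Every knockout eating it could be dead in two weeks while the wild-type brothers carry on for months. The apparent cause is pulmonary edema, and it strikes too abruptly for weighing to help.

Leave most animals on chow while three or four knockouts try something gentler, such as a Western formula with no cholate, for four weeks or more. Results are not consistent across labs, so this is how you learn what your line tolerates.

From the first day, assess activity and breathing at least twice daily, and euthanize rats in respiratory distress. Repeat lipids around day five and then weekly, returning to chow if they continue rising sharply. Necropsy any loss immediately, including frozen lung sections, and drop the diet if you find edema or fat emboli.

If the pilot goes well, proceed with your chow controls and continued checks. Take ten valve-level sections roughly 180 µm apart, average the percentage of root area occupied by stained plaque per rat, and compare the two knockout groups.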